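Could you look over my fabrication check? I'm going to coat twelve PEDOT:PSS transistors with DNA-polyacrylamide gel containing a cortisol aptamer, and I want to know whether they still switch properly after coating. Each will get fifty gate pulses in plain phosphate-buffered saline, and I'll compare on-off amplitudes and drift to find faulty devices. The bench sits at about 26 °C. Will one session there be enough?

These traces arise because each gate pulse drives ions from the electrolyte into the PEDOT:PSS, lowering its conductivity, and the current recovers when the pulse ends. The amplitude tells you how well the coated channel switches.

Temperature becomes a trap when you measure how cortisol changes that amplitude. That change can reverse between about 20 and 35 °C, and for one aptamer it disappears at 25 to 30 °C. Judging binding or polarity therefore takes several temperatures. Your devices, however, will see only buffer, and the ligand-free signal stays similar across this range. A temperature series would add little to a switching check.

Let each device settle in the saline, apply identical pulses, and take the difference between on and off currents for each cycle. Compare the mean amplitudes, look for drift across the fifty cycles, and inspect outliers for poor contacts or lifted gel. Go ahead with one session at 26 °C, and pass the devices that meet your usual limits for switching and stability.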